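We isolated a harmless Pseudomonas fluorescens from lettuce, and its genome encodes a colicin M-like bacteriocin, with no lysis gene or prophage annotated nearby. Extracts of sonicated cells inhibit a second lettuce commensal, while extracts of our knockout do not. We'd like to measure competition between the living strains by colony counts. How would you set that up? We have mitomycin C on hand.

Sonication opened the cells for you, whereas mitomycin C may raise expression without releasing anything. Try desiccation instead.

Grow the target overnight on filters with either producer or knockout. Dry the filters for 4 hours at about 33% relative humidity, adjusting the time to kill roughly 99% of producers. Let them recover, unwashed, on fresh agar for about a day, then calculate log10(target CFU with knockout / target CFU with producer).

This approach comes from syringacin M and may not carry over, so run undried and mitomycin-treated pairs alongside.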